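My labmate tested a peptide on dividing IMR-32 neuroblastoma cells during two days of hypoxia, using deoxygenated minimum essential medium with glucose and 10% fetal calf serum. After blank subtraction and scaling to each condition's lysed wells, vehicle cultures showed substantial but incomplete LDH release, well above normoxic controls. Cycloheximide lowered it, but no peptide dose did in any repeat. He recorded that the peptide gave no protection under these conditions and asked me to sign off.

Dismissing this negative result as a failed injury model would be a mistake. That worry applies when serum is removed and neuroblastoma cells, apparently saving ATP on translation, suffer too little damage to reveal protection. The effect comes from one line and varies across cell types, so he should compare cultures with and without serum before ever dropping it.

Here, full serum was present, the vehicle wells were injured, and the positive control showed that rescue was detectable. His comparison with vehicle is valid. I would sign off, listing the doses tested.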